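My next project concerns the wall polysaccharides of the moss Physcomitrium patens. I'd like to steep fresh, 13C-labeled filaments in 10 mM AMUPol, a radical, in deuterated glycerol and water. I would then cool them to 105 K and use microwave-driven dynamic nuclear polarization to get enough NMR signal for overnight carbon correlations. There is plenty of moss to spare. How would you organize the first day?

Begin with carbon cross-polarization spectra of steeped moss, with microwaves on and off under otherwise identical conditions. Take the on/off intensity ratio at 99–105 ppm, where wall sugars appear without glycerol. If the gain is ample, leave the filaments whole. Otherwise, grind a matching portion in radical solution for 10–15 minutes and remeasure.

The check matters because thawed, dialyzed Aspergillus fumigatus mycelium gains nothing from soaking, yet about thirtyfold after grinding. Similar behavior in moss would waste your night.

The scientist asks, "Can I count on grinding, and what if it does nothing?"

The expert replies, "It works for that fungal material, but for moss your second ratio has to decide. If it stays low, run a standard to test the stock and microwaves, and fix any fault. If those are sound, look for surviving radical by electron paramagnetic resonance. Try more grinding if it remains, or washing new moss and grinding it cold if it is vanishing. Give the night to the mildest preparation that delivers enough signal."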